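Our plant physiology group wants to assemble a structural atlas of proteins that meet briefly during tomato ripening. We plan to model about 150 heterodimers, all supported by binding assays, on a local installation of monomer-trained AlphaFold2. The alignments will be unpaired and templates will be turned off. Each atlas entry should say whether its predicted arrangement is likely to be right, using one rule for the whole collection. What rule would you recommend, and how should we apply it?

One rule for the whole collection means comparing models of different complexes, and that is where AlphaFold's confidence falls short. For transient heterodimers predicted as you describe, interface energy after constrained relaxation is the better guide. Expect it to rank an incorrect model above a near-native one roughly a third as often as pTM or interface pLDDT would. Whole-model pLDDT tells you little, since most bad models consist of properly folded chains that are badly placed.

1. Make five models per pair and record pTM and interface pLDDT. The latter is the mean over residues within 4 Å of the partner, or zero if nothing touches. You can use pTM to select each pair's representative.

2. Relax the models with Rosetta FastRelax. Constrain both backbone and side chains to the predicted coordinates and disable constraint ramping. Allow the input side chains, extra rotamers (-ex1 and -ex2), hydrogen optimisation and flips of His, Asn and Gln.

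3. Score the relaxed structures in InterfaceAnalyzer with REF15. Order them by cross-interface binding energy, starting with the most negative, and keep the interface areas too. This ordering is the basis of your rule.

4. Test it locally, because the outcome differs between labs. Predict 20–30 similar transient complexes with solved structures, including plant examples where possible, and grade the models by CAPRI criteria. Compare how well energy, area, interface pLDDT and pTM separate incorrect models from medium- or high-accuracy ones, using ROC AUCs bootstrapped by complex.

5. Set your threshold on those same complexes. Begin with −16 Rosetta units or below for energy. For the confidence scores, begin with pTM above 0.8 or interface pLDDT above 84.

6. Cite your assays as the evidence for binding, which a favourable score does not establish.

Unless a simpler measure clearly equals energy in step 4, mark an entry as likely correct when it meets your tested energy threshold.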